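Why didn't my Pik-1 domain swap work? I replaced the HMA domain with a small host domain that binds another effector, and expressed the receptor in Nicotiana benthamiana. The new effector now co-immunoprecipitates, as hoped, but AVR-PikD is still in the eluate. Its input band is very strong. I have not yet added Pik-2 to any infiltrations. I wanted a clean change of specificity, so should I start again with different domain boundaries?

It may have worked. An original effector can stay associated with the rest of a sensor even when it has no detectable affinity for the inserted domain and sets off no response. Your blot cannot distinguish that from recognition.

First, join the regions on either side of the HMA domain to make a deletion construct. Run it next to wild-type Pik-1 and your chimera, with each effector. Reduce the AVR-PikD inoculum until inputs match, perhaps from an OD600 of 0.6 to 0.06, but expect that the band may persist. Test the purified insert against both effectors by calorimetry.

Then do the deciding experiment by adding Pik-2 and scoring cell death, with controls omitting the effector or the helper. Try a different Pik-2 allele if the chimera is autoactive.

If the new effector binds and activates, while AVR-PikD does neither and still comes down with the deletion, you have your switch and can keep your boundaries. Where such leftover association occurs, and whether it is direct, remain unsettled.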